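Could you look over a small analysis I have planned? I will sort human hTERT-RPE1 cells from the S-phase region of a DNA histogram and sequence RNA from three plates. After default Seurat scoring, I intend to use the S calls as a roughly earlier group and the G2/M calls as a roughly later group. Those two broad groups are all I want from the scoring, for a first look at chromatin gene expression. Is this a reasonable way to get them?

Yes, the defaults suit that aim.

They cause trouble when the labels are read literally to decide which sorted cells are really replicating. In DNA-verified S-phase CBMS1 mouse stem cells scored alone, most cells are called G1. In hTERT-RPE1 there are fewer false G1 calls, but late-S cells are still called G2/M, so keeping only S calls would lose real S-phase cells.

You, however, want only a rough split in hTERT-RPE1, and in that line the S and G2/M calls track low and high replication respectively. Here is the plan:

1. Apply your normal RNA quality checks, normalize, and run CellCycleScoring with the default lists.
2. Name the S calls "earlier S" and the G2/M calls "later S".
3. Leave any G1 calls in the dataset without assigning them to either group, and don't count them as sorting errors.
4. Compare your chromatin genes between the two groups, describing the split as approximate.

Two broad groups call for neither paired DNA sequencing nor custom markers. Go ahead with the analysis you proposed.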